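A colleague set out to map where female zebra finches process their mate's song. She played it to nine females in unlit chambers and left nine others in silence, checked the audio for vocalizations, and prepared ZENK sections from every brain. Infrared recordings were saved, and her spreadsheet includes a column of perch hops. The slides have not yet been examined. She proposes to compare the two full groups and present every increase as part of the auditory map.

Use the movement records to decide which females enter the main comparison, before anyone examines the slides. Song can make finches hop in total darkness, and hopping induces ZENK in the anterior striatum, nidopallium and mesopallium. Averaging over all nine listeners could credit that expression to hearing.

Extend the hop counts to steps and wing movements, scored blind from an hour before the session to its end. No standard cutoff exists, so derive one from resting controls. In both groups, retain only awake, quiet females below it. Claim a hearing response where the retained listeners exceed the retained controls. Analyze the movers separately, calling induction found only in them movement-associated. List the exclusions, since the calmest females may be the least interested in their mates.

She should also budget for more birds. The number to test is the number wanted divided by the fraction that qualify, so nine listeners would take about eighteen if half move. Evidence for that rate is slim, and her own recordings will give a more relevant estimate.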